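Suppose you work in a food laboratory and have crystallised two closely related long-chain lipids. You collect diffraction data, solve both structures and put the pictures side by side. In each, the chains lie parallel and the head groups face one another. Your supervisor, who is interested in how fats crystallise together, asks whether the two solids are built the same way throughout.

Two programs can each say yes too soon. Mercury's usual 15 molecules may sample just one bilayer, missing how the bilayers stack. XPac may announce three-dimensional similarity after matching only every second molecule. Because their blind spots differ, you use both. In XPac, compare the common atoms and check that no molecule is left out of the 3-D construct. In Mercury, allow molecular differences, raise the cluster to 20 to 30, and see that it extends past the bilayer. Tell your supervisor "isostructural" only when every molecule matches in both.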